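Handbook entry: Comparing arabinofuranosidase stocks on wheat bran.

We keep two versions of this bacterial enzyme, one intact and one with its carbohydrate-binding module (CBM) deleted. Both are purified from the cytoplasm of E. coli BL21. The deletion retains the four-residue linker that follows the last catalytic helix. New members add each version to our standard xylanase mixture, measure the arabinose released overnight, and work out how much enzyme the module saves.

The retained linker is just four residues long, and this host leaves it unglycosylated.

1. Use the existing pair. Long glycosylated leftovers can hinder biomass hydrolysis and exaggerate a CBM's benefit, but this stub merely provides a margin after the helix.
2. Titrate both by moles, so that you compare equal numbers of catalytic sites.
3. Divide the deletion's dose by the intact dose at matched arabinose release, because that expresses the saving.
4. If you adopt an enzyme with a glycosylated linker, test a linker-free version too, since reports of the penalty conflict.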